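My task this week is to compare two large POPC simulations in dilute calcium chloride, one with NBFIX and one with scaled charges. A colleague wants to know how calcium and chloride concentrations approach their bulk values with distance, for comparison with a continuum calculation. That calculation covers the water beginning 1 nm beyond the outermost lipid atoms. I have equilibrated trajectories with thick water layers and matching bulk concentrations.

A density profile cannot tell a hydrated ion from a lipid-coordinated one where water and headgroups share the same depth. That matters when comparing binding, because NBFIX can remove contacts while leaving the profile much the same. For such a question I would count ions within 0.325 nm of phosphate or carbonyl oxygens.

Here, though, the region starts a full nanometre beyond the lipids. No ion in it can touch a lipid oxygen, so there are no coordinated ions to confuse with hydrated ones. This is a question about the diffuse layer, and ordinary profiles answer it.

I will centre each frame on the bilayer, bin calcium and chloride along the normal, and average the two sides. After dividing each curve by its bulk plateau, I will overlay the models across the requested region, with uncertainties from time blocks. I will also check that the curves level off before the edge of the box. Those plots can go straight to my colleague for the continuum comparison.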